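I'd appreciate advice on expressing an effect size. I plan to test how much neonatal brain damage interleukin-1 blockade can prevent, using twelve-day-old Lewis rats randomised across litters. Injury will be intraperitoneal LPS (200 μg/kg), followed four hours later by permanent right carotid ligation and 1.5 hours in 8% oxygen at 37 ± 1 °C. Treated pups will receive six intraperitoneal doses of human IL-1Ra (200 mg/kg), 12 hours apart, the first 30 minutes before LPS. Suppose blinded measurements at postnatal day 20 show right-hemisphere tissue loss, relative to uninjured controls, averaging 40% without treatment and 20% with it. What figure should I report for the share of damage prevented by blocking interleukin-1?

Your untreated pups lose 40% of the hemisphere and your treated pups lose 20%, so the arithmetic is simple. What needs thought is whether that difference can fairly be credited to interleukin-1 blockade.

Temperature is the alternative I would consider first, because interleukin-1 is a pyrogen and cooling protects the neonatal brain. To account for a halving of tissue loss, IL-1Ra would probably need to keep the pups a few degrees cooler during the insult or for hours afterwards. You hold both groups at 37 °C during hypoxia, and at this age their temperature afterwards depends heavily on the dam and nest, which randomised littermates share. IL-1Ra can blunt fever but does not ordinarily cause hypothermia, so a difference that large is unlikely. A few rectal readings during recovery would document this. Any fever prevented would also be a real consequence of blocking interleukin-1.

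The other question is whether the blockade is complete enough. Human IL-1Ra acts on the rat receptor, and although it clears quickly and enters the brain poorly, your dose is very high and the course covers the main period of acute injury. Some signalling may persist between doses, so the result describes this regimen and is not necessarily the ceiling for interleukin-1 blockade. That does not alter the calculation.

I would report that IL-1Ra prevented 50% of the tissue loss, calculated as (40 − 20)/40, alongside the absolute reduction of 20 percentage points and a confidence interval. Describe it as the effect at postnatal day 20 of systemic IL-1Ra started before the insult, since the design does not locate the action within the brain or test treatment begun after injury.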